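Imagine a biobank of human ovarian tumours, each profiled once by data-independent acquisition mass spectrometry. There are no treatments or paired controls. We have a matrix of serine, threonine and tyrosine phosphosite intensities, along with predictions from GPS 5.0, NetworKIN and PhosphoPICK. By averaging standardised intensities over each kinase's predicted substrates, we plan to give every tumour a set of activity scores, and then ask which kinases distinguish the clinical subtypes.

If two averages draw on mostly the same sites, they will track each other across patients whatever the enzymes are doing. You might hope to prevent that by accepting only the most confident predictions. This generally helps with NetworKIN, PhosphoPICK and the GPS serine/threonine models. For GPS tyrosine models it backfires, because unshared sites disappear proportionally faster than shared ones. Distant kinases can then masquerade as a coordinated programme.

So let us choose by measurement. Begin with unfiltered scores on one reference proteome, limited to known phosphosites. Handle every combination of predictor and kinase class separately, at its own low, medium and high settings. In GPS, those mean false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. One program's "high" is not equivalent to another's.

Now comes the decisive calculation. Divide each pair's intersection by its union to get the Jaccard index, and count how many kinases have a partner at roughly 0.5 or more. For reference, independent lists covering fractions p and q of the sites give about pq/(p + q − pq). Join overlapping pairs in a network and see whether the clusters respect families. Wherever tightening raises overlap, take out the most connected sites and repeat, to test for a common core.

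Next, ask whether famous sites attract assignments. At high stringency, count kinases per site, sort sites by the number of databases recording them, and run Kolmogorov-Smirnov tests between successive groups. An upward trend suggests study bias. That remains an unproven explanation for the reversal, since PhosphoPICK has the bias without reversing.

Finally, select the least overlap with acceptable coverage. Start low for GPS tyrosine kinases, medium or high for PhosphoPICK tyrosine kinases, and high elsewhere, remembering that strict NetworKIN discards many phosphotyrosines. Score persistent clusters as groups, and do not require consensus among predictors, which agree poorly. You will then have distinguishable scores whose accuracy still needs validating.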